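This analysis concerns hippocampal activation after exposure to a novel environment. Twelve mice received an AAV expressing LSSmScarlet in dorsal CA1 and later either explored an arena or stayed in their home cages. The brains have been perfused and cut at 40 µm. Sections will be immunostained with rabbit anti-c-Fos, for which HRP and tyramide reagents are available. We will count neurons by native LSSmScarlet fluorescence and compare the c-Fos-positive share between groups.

A count made after routine HRP staining could mistake a successful injection for a failed one, or describe only the strongest expressers. The cause is the endogenous peroxidase block, which can eliminate LSSmScarlet fluorescence within 15 minutes at room temperature, at 0.3% hydrogen peroxide as well as at 3%. We will therefore build the staining around leaving that block out.

1. The default detection will be a far-red fluorophore-conjugated secondary. Sections will be washed in PBS three times for 5 minutes and incubated for one hour in 5% normal serum with 0.3% Triton X-100 before the primary is added.
2. Tyramide will be considered only if c-Fos is too weak, and will be piloted with no peroxide pretreatment. A section developed without the HRP conjugate will show whether tissue peroxidase matters. Good perfusion should have removed much of the background from blood.
3. The amplification step will itself be tested and kept short. Its buffer usually supplies around 0.0015–0.003% peroxide, a dose not yet shown to spare the reporter.
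4. If a block is indispensable, no native signal recorded after it will be used. Neurons will be identified with a validated reporter antibody from a species other than rabbit, provided the epitope survives, or from earlier images registered to the stained sections.
5. Before the series is processed, the same neurons will be imaged before and after the complete protocol with identical acquisition settings. A buffer-only section will control for handling and imaging. Retention will equal background-subtracted intensity afterwards divided by background-subtracted intensity beforehand. Cell numbers, particularly among dim neurons, must also hold steady. This check is required because the extent of loss in fixed brain is not established.

Once the protocol passes, we will divide double-positive neurons by all reporter-positive neurons for each mouse and compare those fractions between groups.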